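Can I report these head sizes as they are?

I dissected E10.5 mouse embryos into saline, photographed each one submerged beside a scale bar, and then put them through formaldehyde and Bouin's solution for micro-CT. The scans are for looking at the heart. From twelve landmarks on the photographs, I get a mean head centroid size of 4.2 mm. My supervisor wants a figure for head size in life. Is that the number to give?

Yes, report 4.2 mm with its spread, as a two-dimensional measurement of freshly dissected embryos.

A correction is needed when landmarks come from fixed tissue. Bouin's can take about a quarter off an embryonic head's linear size, and you would then divide by roughly 0.735. Labs report mixed results, so anyone using that factor should check it by measuring the same embryos before and after fixation.

Your photographs were taken before the embryos touched fixative, so later shrinkage cannot affect them. Dividing would inflate a sound measurement by about 36%.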